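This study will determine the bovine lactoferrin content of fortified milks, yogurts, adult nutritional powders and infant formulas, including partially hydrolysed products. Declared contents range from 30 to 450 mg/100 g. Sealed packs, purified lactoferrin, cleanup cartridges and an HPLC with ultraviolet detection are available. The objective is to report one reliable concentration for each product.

Recovery will be established product by product before any content is reported. Food components can retain lactoferrin and calcium can hinder its capture, and external calibration corrects neither loss. Plain phosphate is often adequate, but experience with partially hydrolysed formula varies greatly among laboratories, and the reason has not been tested.

1. We will weigh unspiked portions and portions spiked across 25–500 mg/100 g.
2. Each will be homogenised in warm 0.2 M phosphate at pH 8, checked for pH and centrifuged. The residue will be extracted again and the extracts pooled.
3. The aqueous extract will be loaded onto heparin, washed and eluted with buffer containing 1 M NaCl.
4. Eluates will be separated on a wide-pore C4 column with water and acetonitrile, both containing 0.1% trifluoroacetic acid. Calibration at 280 nm will span 10–250 µg/mL, with r² of at least 0.995.
5. Content in mg/100 g will equal C × V × D / (10 × m), where C is eluate concentration in µg/mL, V is eluate volume in mL, D is total extract volume over volume loaded, and m is sample mass in grams.
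6. Percentage recovery will equal 100 × (spiked result − unspiked result) / amount added.
7. Below 90%, we will compare spikes added before and after extraction to separate extraction losses from column losses. We will then switch to fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted finally to pH 6.0. Two or three extractions will be considered under 100 mg/100 g.

The additives will be introduced together, because single additions can hide their joint benefit. Capture tolerates this urea level, but the mixture performs worse as pH approaches 8. As only one laboratory's work supports these points, we will verify binding of standards and repeat the spikes. Results will be reported as heparin-binding lactoferrin, which may exclude protein denatured in manufacture.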